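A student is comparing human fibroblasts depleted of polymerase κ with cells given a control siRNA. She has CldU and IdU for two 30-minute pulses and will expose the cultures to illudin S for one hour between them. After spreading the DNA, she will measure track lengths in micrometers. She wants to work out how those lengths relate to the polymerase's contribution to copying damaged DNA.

Length equals average fork speed times pulse duration. With equal pulses and CldU given before treatment, median IdU length / median CldU length therefore estimates v(t)/v₀, the speed at time t after washout relative to baseline.

Illudin S slows deficient cells progressively over hours, probably because it requires activation. Thus v(0) is close to v₀, and immediate labeling gives nearly one despite a defect.

She should therefore wait about three hours in drug-free medium before adding IdU. The formula uses separate medians, so tracks need not touch. That interval is only lightly tested, and she can check it against zero and one hour.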